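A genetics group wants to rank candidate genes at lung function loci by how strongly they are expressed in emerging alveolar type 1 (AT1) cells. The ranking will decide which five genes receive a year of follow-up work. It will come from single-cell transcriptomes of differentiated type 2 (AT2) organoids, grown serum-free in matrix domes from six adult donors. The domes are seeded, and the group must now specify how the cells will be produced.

The ranking depends on recovered cells, and

usable cells = cells grown × fraction induced × fraction released intact.

Withdrawing Wnt activators and growth factors during LATS inhibition favours induction, but can shrink both other terms and leave injury signatures in survivors. AGER induction does not require withdrawal. It follows that the LATS inhibitor belongs in complete expansion medium, for seven days. Digest with TrypLE for up to thirty minutes, inspecting every four. Rank genes within the AGER-positive, mostly transitional subset. Because the viability gain is unquantified, first count live AGER-positive singlets from spare domes.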